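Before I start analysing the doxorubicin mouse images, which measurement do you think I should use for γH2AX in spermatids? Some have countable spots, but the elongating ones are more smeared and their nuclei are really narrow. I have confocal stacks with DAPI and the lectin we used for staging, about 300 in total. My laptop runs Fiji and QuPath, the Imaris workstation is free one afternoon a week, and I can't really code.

Use background-subtracted mean nuclear γH2AX intensity, which works for both spots and smears, provided staining and acquisition settings matched. Fiji is enough.

1. Blind the filenames and group spermatids by step using the lectin.
2. Outline nuclei on DAPI in their central optical slice, skipping overlaps, since projections mix narrow heads with their neighbours.
3. Check whether γH2AX follows the lectin. Acrosomal cross-reactivity is unconfirmed and not always seen, but could inflate readings. Only at steps where they overlap, trim the acrosome and a small margin from outlines in all groups.
4. Add outlines to the ROI Manager, measure γH2AX and subtract nearby background, aiming for about 50 nuclei per step group per mouse.
5. Compare matching steps, since elongating spermatids are normally positive, with each mouse as one replicate.

Try ten stacks first, then use the Macro Recorder to automate repetitive clicks. Find Maxima can add focus counts for round spermatids within the same outlines. Save Imaris for crowded nuclei that need separating in 3D.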